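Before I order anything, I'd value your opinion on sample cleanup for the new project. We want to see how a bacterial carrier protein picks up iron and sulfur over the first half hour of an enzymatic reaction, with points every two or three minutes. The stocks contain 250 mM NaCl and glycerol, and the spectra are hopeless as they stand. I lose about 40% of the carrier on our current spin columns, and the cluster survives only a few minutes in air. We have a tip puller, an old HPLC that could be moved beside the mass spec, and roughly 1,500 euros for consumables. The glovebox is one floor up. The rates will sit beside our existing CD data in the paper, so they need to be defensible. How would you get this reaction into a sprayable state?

I would use the HPLC for online buffer exchange and leave the reaction in your CD buffer. That avoids the spin losses and keeps the rates comparable. Ammonium acetate inhibits cluster assembly by IscS and IscU, which your system may resemble, but is fine as an eluent because the reaction happens beforehand.

Spend the money on two short desalting size-exclusion columns, PEEK tubing, septum vials and a gastight syringe. Start with 200 mM ammonium acetate at 0.1 mL/min, injecting 5 µL of 10 to 20 µM carrier and diverting the salt to waste. A small column can cycle in about three minutes, and staggered reactions fill any gaps. Ask for a trial column to check recovery.

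Sparge the eluent continuously with argon and replace oxygen-permeable Teflon lines. Seal the reagents in the glovebox, then start the reaction by syringe beside the instrument, under argon at the CD temperature. Before collecting kinetics, inject preformed holo protein and known apo/holo mixtures to check cluster survival and relative response. Then run three independent time courses. Weakly bound iron may be lost on the column, so interpret those intermediates cautiously.

If the HPLC can't be kept anaerobic, dialyze the stocks into 200 mM ammonium formate, pH 8.0, in the glovebox and spray continuously from a sealed source. Formate can still slow assembly, so repeat the CD in that solution and report those rates as specific to it. Submicron pulled tips are useful for spot checks, but clog too readily with salt and glycerol for dependable kinetics.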